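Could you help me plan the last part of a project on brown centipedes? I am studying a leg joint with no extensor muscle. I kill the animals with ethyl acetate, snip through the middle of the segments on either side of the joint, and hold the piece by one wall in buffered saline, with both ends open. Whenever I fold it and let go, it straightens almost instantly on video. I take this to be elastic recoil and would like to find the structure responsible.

Cut the ventral joint membrane, leaving the dorsal hinge intact, and repeat the bend. If extension disappears or nearly does, that membrane is implicated as the spring. Film each piece before and after, using the same starting angle and hold time, so that it serves as its own control.

Your elastic reading is sound. Recoil can mislead when a whole detached leg retains hemolymph behind a narrow basal segment, because bending then pressurizes the fluid and the fluid reopens the joints. Your pieces are open on both sides of the joint, so they cannot hold that pressure, and you need no further draining controls.

Keep some pieces with uncut membranes in the same bath for the same time to check for deterioration. After each cut, confirm that the hinge still swings freely, since a crushed joint would also fail to open. Repeat across several animals, recording extension time and final angle.

Report elastic extension, and name the membrane as the likely spring if the cuts bear that out. To say how strong it is, measure torque across joint angles.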